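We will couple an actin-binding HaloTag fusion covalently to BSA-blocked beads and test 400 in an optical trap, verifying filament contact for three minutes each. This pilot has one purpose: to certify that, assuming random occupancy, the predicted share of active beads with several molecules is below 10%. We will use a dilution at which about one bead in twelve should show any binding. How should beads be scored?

**Review.** Missed binders are the usual objection, but sustained, verified contact addresses that.

The subtler issue is that blocked surfaces can still pick up protein noncovalently. Such molecules probably account for beads that bind once and then stop, inflating the active fraction and possibly shortening lifetimes. This matters when one needs an accurate fraction or the lifetimes themselves.

You need only a ceiling. Extra binders can only raise the predicted share with several molecules, so a batch that passes with them included would also pass without them. Score any binding bead as active. Calculate λ = −ln(1 − f), then 1 − λexp(−λ)/f. An active fraction f of one in twelve gives about 4%, comfortably within your limit.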